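Wash yeast in sugar-free medium before giving it the inhibitor azide, and particles inside the cells keep moving much faster than if you add the same dose directly. Direct addition probably acidifies the cells more, though the protection from washing is unexplained.

Or hold Pseudomonas bacteria in buffered saline for half an hour. They stay alive, yet can yield far fewer colonies on rich agar containing triclosan, an antiseptic they normally resist. Again we lack a mechanism, but both outcomes depend on the preceding step.

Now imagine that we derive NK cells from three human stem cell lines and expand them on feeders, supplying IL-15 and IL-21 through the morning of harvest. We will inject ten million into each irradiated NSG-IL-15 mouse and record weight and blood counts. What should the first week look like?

Our preceding step is stimulation, and the mouse is our assay. Those cells may arrive activated, so I would suspect an early weight drop, which we might wrongly blame on their stem cell origin.

Ordinary expanded human NK cells can cause such losses within 48 hours, and two to four days without cytokines can prevent them while sparing engraftment. Even there, laboratories disagree, so test ours. Split each culture, wash half into cytokine-free medium two days before transfer, and inject equal viable numbers, including irradiation-only controls. If the suspicion is right, mice given rested cells should keep their weight and engraft comparably.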